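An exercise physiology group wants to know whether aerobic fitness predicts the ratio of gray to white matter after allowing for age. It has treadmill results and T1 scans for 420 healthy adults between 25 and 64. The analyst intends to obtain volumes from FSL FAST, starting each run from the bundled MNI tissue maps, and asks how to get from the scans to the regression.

The regression inherits whatever errors the volumes contain, so consider how they arise. FAST estimates tissue intensities and labels iteratively, and its starting point influences where it settles. MNI initialization can favor white matter over gray, lowering the ratio.

Write person i's aligned map as mᵢ = tᵢ + b + eᵢ, meaning truth, shared bias and random error. Averaging gives approximately mean(t) + b. Noise shrinks but bias stays, so cohort priors must come from segmentations that never used MNI priors.

Therefore, segment each bias-corrected, extracted brain in native space without priors. Within each decade, equalize gray matter intensity, align rigidly to MNI and average. Repeat nonlinear registration and averaging until the template stabilizes. Warp the partial volume maps accordingly and average each tissue.

These averages should also inform the final classification. Register them to each participant and resegment with `-A`, `-a` and `-P`.

Calculate each volume as summed tissue fractions times voxel volume, then regress the ratio on fitness and age. Check both tissues against held-out manual labels, since a white matter advantage over prior-free segmentation is unproven and support at older ages is indirect.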